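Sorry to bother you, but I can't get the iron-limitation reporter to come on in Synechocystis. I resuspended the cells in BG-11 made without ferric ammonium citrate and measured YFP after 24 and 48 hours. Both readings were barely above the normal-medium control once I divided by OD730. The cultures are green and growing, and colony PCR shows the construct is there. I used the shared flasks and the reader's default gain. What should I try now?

Your cells probably aren't short of iron yet. Synechocystis stores plenty, and carried-over medium and shared glassware supply more, which fits with the cultures staying green.

Wash exponential cells three times in iron-free BG-11 made with ultrapure water, and start at an OD730 of about 0.1. Use new plastic flasks, or glass soaked overnight in 10% HCl and rinsed thoroughly. Dilute into fresh iron-free medium after three days and follow them for a week. Alongside, run an iron-replete control and an iron-free culture with 50 to 100 µM deferoxamine, which should force limitation within a few days.

The reader could also be hiding the signal. Use black plates, excite near 500 nm and read near 540 nm, and raise the gain until your brightest sample is comfortably below saturation. Subtract the fluorescence per OD of identically treated wild type, since starvation changes the background.

To tell these apart, take a whole-cell absorbance spectrum, starting with your current cultures. Iron limitation shifts the chlorophyll peak near 680 nm several nanometres towards the blue. If it hasn't shifted, keep depleting. If it has, look for YFP by microscopy or flow cytometry. Should starved cells still be dark, confirm isiA induction by RT-qPCR and sequence the promoter and YFP, because colony PCR won't reveal a point mutation.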